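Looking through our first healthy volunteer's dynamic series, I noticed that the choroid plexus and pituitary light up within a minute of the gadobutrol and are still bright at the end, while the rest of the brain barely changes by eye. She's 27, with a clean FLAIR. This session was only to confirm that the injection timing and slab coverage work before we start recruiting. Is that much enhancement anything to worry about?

No, that is just what a healthy brain should do. The choroid plexus and pituitary have fenestrated capillaries and no blood-brain barrier, so they enhance quickly and stay bright. Brain tissue behind an intact barrier changes by only a few percent after the first pass, which is hard to see. Their enhancement is useful confirmation that the gadobutrol went in.

To finish your check, plot curves from the superior sagittal sinus and deep white matter. You want several stable baseline frames, a sharp vascular peak with gradual washout, and a small white matter rise. Make sure your target regions and input vessel sit clear of the outer slices, where the flip angle falls off. If so, save the protocol and start recruiting.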